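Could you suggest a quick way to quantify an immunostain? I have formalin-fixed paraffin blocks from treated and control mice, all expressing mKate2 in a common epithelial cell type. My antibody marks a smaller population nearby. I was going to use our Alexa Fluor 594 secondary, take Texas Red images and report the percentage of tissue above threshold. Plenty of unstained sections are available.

A quick threshold could count your epithelium as antibody staining and overstate the area severalfold. mKate2 can keep fluorescing after formalin, paraffin and dewaxing, and it shares the Texas Red channel with your secondary.

How much survives has not been quantified, so first mount a dewaxed section in DAPI alone. Compare it with reporter-negative tissue, matching treatment, processing and imaging. Unless red proves empty, switch to Alexa Fluor 647. Check that the reporter-only slide gives essentially no area at your chosen threshold in that channel, then measure both groups.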